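Finding a variant soon after editing an essential bacterial gene seems to show that it is tolerated. Yet damaged cells can linger, probably on spare enzyme capacity, and vanish only as the library grows for more generations.

Cysts in a mosquito's gut likewise seem to promise an infectious insect, but in hot conditions many infections never reach the salivary glands. Both early counts include eventual failures.

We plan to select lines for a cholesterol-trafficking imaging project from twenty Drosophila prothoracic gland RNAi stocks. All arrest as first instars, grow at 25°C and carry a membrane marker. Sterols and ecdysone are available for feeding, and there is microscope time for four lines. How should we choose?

Selection requires a definition of success, and an early one admits candidates that fail later. One molt on cholesterol resembles the lingering variant or the cyst. Most larvae with broadly reduced ecdysone synthesis manage it, probably using residual enzyme, so it would send the wrong lines for imaging. Waiting longer is only part of the remedy here, because a hormone reference is also needed.

1. Feed vehicle, cholesterol (initially 40 µg per ml), 7-dehydrocholesterol, available later intermediates and ecdysone.
2. Score the furthest instar on day 5, comparing third-instar fractions with ecdysone.
3. Set aside lines showing a sharp step, suggesting a limiting reaction, or a gradual rise, suggesting general weakness.
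4. Image those that develop essentially normally on cholesterol, as an npc1a knockdown does.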